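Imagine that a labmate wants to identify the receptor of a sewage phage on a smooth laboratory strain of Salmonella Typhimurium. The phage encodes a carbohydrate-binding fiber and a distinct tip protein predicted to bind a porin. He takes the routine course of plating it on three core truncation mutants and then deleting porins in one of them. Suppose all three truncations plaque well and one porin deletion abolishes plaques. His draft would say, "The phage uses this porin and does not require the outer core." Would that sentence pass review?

Neither claim is established for the wild type. Truncating the core also removes O-antigen, so each mutant differs from the parent in two ways. Gifsy-1 on Typhimurium needs the core's branch galactose, Gal II, to infect smooth cells, where O-antigen keeps its tail tip from outer membrane proteins. On truncations it plaques almost normally through OmpC. His phage may or may not switch in this way, and the following work would check.

1. Above all, delete waaB in the smooth parent to remove Gal II. Confirm on a silver-stained gel that O-antigen remains, complement the deletion from a plasmid, and plate on both strains. This tests the branch sugar, though it cannot test main-chain sugars.

2. Delete O-antigen synthesis genes to make a rough strain with a complete core. Comparing the truncations with it separates core loss from O-antigen loss.

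3. Measure adsorption, including on strains that plaque. Mix 200 µL of cells at 10^9 CFU/mL with 200 µL of phage at 10^7 PFU/mL for 20 minutes at 37°C. Spin for 2 minutes at 12,000 rpm and 4°C, and titre the supernatant against a cell-free control. A partial defect shows a contribution to binding, without proving a strict requirement.

4. Delete the porin in both the smooth parent and the rough control, since it may matter only when O-antigen is gone.

If the rough control resists, he should pursue O-antigen as the receptor. If the waaB mutant resists until complemented, wild-type infection needs Gal II and mapping belongs in smooth cells. If all the lipopolysaccharide mutants plaque but truncations adsorb poorly, he should test other core sugars by lipopolysaccharide competition on smooth cells. If adsorption is normal too, he should rely on protein deletions in wild type and leave main-chain dependence unresolved.

He should withhold the sentence and build the waaB mutant first.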